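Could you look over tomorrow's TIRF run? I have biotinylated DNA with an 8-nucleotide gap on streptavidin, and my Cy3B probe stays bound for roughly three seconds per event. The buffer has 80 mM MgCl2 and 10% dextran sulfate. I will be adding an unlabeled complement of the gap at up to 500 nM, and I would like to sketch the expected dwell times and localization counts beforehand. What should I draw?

Localization counts reflect event frequency multiplied by dwell time, and a complementary oligo can lower both, even with no designed toehold. Draw both curves falling, since assuming it only occupies vacant gaps can badly overestimate dwell. Tomorrow, titrate matched and single-mismatch oligos separately, including zero, and expect a much weaker response to the mismatch. Fit the mean dwell τ at each concentration C, try 1/τ = 1/τ₀ + kC, and count arrivals separately. Labs disagree about this shortening, so let your traces decide, and keep simple blocking if τ holds steady.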